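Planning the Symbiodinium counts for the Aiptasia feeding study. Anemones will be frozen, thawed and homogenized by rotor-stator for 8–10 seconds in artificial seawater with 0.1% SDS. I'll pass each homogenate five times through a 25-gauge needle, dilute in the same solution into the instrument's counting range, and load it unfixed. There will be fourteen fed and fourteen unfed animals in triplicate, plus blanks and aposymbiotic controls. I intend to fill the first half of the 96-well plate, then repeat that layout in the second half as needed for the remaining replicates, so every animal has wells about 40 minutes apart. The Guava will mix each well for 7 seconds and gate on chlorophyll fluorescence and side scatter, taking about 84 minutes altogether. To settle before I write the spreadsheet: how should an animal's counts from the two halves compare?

An animal's counts from the two halves should agree within ordinary pipetting and counting error, with a late-to-early ratio near 1 and no consistent direction.

The main thing that could separate them is settling. Symbiodinium cells are dense and about 10 µm across, so many will sink while the plate waits. However, the Guava mixes each well just before sampling, so late wells are resuspended just as early ones are. Needle shearing and SDS have already dispersed the host tissue, and the detergent discourages clumping and sticking.

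Leaving the samples unfixed should not matter over 84 minutes. Frozen and thawed algae will not multiply appreciably, their tough walls keep them countable in 0.1% SDS, and their chlorophyll fluorescence is far enough above host debris that modest fading would leave them inside the gate. Evaporation over the extra 40 minutes should amount to roughly a percent or two at most. For comparison, counting 1,000 cells carries about 3% random error by itself. Fed and unfed animals also appear in both halves, so they share any slight drift.

The spreadsheet can therefore treat all three wells as equivalent technical replicates, with no time correction. I'll subtract background, using the aposymbiotic controls to confirm that host material stays outside the gate, multiply by the dilution and homogenate volume, and average to one value per animal. The feeding comparison then has fourteen values per group.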